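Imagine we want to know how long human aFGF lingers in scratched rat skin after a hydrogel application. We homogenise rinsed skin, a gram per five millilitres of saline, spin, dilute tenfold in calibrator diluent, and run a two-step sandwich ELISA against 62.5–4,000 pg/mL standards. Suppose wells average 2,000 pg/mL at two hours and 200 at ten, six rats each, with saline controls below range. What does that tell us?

Both readings sit inside your standard curve, so the main question is whether anything besides loss of aFGF could produce the tenfold fall. Skin proteins could add background or hinder antibody binding, but the tissue is diluted roughly fiftyfold overall, and the two-step format washes most of it away before the detection antibody arrives. Your controls put background below 62.5 pg/mL, and subtracting even that much would only move the half-life from 2.4 to about 2.1 hours. Any proportional suppression should be similar at both times and cancel in the ratio, so interference is unlikely to change the reading.

The other consideration is that aFGF binds heparan sulfate, so saline may leave some in the pellet. That lowers absolute recovery, but to explain the whole decline, recovery would have to worsen tenfold between two and ten hours. Binding is fast compared with that interval, so clearance and degradation are likelier explanations, although a bound pool could persist unmeasured.

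Your wells correspond to roughly 100 ng per gram of skin at two hours and 10 ng per gram at ten, taking five millilitres of extract per gram. Saline-extractable, immunoreactive aFGF therefore falls by about 90% over eight hours and is still measurable at ten. If the decline is exponential, which two time points cannot establish, the apparent half-life is about 2.4 hours. That describes net persistence after this hydrogel application, including any continued delivery from the gel.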